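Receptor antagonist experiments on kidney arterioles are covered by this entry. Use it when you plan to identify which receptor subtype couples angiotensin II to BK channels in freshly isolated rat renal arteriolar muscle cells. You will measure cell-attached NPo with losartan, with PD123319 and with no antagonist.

Applying angiotensin II to resting cells is customary, but produces no detectable BK change for an antagonist to prevent.

1. Record baseline in saline with 1.8 mM calcium, then add 1 µM ionomycin, because the inhibition appears with calcium held high.
2. Add 100 nM angiotensin II, retaining ionomycin to keep calcium up. Without antagonist, expect about a 90% fall.
3. Run matched vehicle cells to measure fading.
4. Compare 1 − NPo(angiotensin II plus ionomycin)/NPo(ionomycin) across antagonist groups, and call it inhibition at high calcium, since that is the condition tested.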